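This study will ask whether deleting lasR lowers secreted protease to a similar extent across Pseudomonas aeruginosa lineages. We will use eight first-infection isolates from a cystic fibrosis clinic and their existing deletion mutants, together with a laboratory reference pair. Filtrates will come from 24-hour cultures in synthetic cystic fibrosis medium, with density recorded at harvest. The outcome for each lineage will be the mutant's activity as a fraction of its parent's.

The usual first choice would be a "total protease" assay on hide powder azure, checked on the reference pair. We will not base the outcome on it. For reasons still unknown, hide detects the loss in some clinical backgrounds and misses it in others, so it could make a lineage appear to keep its protease without LasR. Casein and elastin each expose those missed losses.

Our primary measure will be casein clearing. Density-normalized filtrate, thawed once, will be applied at 30 µL per 6 mm disk on skim milk agar and incubated for 16 hours at 37°C. We will calculate:

Relative clearing = (mutant diameter − 6 mm) / (parent diameter − 6 mm).

Parent dilutions will verify that zones shrink with activity, and filtrate heated at 95°C for 10 minutes will be the inactive control.

Hide results from the same filtrates will be accepted one lineage at a time, only where they also show the loss. A lineage with reduced clearing and unchanged hide digestion will be reported as having lost casein-degrading activity.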